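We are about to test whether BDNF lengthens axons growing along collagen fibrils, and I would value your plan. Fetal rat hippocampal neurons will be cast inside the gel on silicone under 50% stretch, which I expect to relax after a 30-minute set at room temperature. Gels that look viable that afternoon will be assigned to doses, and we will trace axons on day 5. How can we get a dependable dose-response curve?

Fix the casting first, or you will have few axons to trace. That hold and release lose most of these neurons by day 3, though they largely stain live at two hours. Relax the silicone around the five-minute mark, as soon as short fibrils have formed, to get living cells with aligned neurites. Add medium after 30 minutes at 37 °C. On day 3, test untreated companion gels with live/dead and metabolic assays against unstretched ones held just five minutes. Fit your curve only to batches that show good survival then.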